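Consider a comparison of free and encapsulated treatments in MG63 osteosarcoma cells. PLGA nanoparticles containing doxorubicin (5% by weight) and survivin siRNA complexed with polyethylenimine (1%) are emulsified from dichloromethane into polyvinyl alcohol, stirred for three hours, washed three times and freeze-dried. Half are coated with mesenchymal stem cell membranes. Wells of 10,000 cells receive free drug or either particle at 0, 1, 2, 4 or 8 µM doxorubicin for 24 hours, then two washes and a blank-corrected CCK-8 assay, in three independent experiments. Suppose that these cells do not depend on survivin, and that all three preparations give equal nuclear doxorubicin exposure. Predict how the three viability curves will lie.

With nuclear doxorubicin matched and survivin dispensable, your curves can separate only if something else in the particles harms the cells or alters the readout, so it helps to work out the amounts. Your top dose of 8 µM is about 4.5 µg/mL doxorubicin, which means roughly 90 µg/mL of particles and around 0.9 µg/mL of the polyethylenimine component.

Polyethylenimine is the likeliest source of carrier toxicity, but it generally takes several µg/mL or more of free polymer to kill many cells. Yours is below that, complexed and largely encapsulated. PLGA at this concentration is usually well tolerated and releases too little acid in 24 hours to trouble buffered medium. Stirring, washing and freeze-drying should leave only traces of dichloromethane, and residual polyvinyl alcohol is benign at these amounts. The membrane coat adds a little lipid and protein, with no living stem cells to supply sustained growth signals. Any effect of drying or coating on release and uptake is already covered by your assumption of equal nuclear exposure.

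You might also wonder about the assay, since doxorubicin absorbs near 450 nm and particles scatter light. Two washes remove most of both, and what remains in the cells should contribute very little beside the formazan signal. Washing also removes loosely attached dying cells, but does so alike across treatments.

You should see three essentially overlapping curves, falling from 100% as the doxorubicin dose rises, with similar half-maximal concentrations if that point is reached. Neither the siRNA nor the membrane coat should add appreciable killing under these conditions.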